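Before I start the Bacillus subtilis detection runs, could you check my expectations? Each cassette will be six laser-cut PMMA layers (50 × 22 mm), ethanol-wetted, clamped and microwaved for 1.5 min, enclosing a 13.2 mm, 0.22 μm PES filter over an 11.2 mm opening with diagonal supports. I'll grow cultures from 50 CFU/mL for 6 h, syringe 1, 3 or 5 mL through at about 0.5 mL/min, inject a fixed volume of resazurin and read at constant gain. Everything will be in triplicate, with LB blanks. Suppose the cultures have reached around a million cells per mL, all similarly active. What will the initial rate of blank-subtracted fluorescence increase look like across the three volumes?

The obvious expectation is a rate proportional to volume. A 0.22 μm membrane retains essentially all Bacillus cells, so you'll collect about 1, 3 and 5 million, each lot reducing the same amount of resazurin.

What could bend that? I'd first wonder whether the larger loads pile up, clogging the filter, stressing the seal or keeping dye from buried cells. Your opening is about 1 cm², a little less with the supports. A cell lying flat covers roughly 3 μm², so five million cover about 0.15 cm². That's well short of a single layer, and you'd need several times more before crowding began. At 0.5 mL/min the pressure should stay modest and similar across loads, and every cell will be in contact with dye. Running out of resazurin, or reducing resorufin further to its nonfluorescent form, could flatten the curves later, but you're using the initial slope.

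The filtrations do take 2, 6 and 10 minutes. With a doubling time of around half an hour, those extra eight minutes could add at most roughly 20% to the largest load relative to the smallest, which is small beside a fivefold difference.

So the simple expectation holds. The blank-subtracted initial rate should rise approximately linearly with volume, at about 1:3:5, along a line passing close to the origin and with no plateau by 5 mL.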